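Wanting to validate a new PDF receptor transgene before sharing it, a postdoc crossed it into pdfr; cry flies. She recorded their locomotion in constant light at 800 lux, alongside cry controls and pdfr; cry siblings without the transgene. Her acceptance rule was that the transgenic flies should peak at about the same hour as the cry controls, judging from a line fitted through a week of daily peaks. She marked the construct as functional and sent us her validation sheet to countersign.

We cannot sign yet, because an inactive construct could pass this test. When both CRY and PDF signaling are missing, phase in constant light depends on brightness. Receptor double mutants can lag cry controls by several hours in dim light, yet peak alongside them in bright light with no rescue at all. The controls stay nearly fixed and give no warning. A convincing rescue must close the gap under conditions where a gap exists.

We recommend the following procedure.

1. Test all three genotypes at roughly 30, 300 and 1,000 lux, with about 30 flies in each combination. Measure light where the tubes sit, keep temperature and entrainment the same, and note the lamp type and, ideally, irradiance.
2. Collect nine days of data, but use the peak of a cosine fitted to day two as each fly's phase. Unrescued rhythms fade after four or five cycles, so a week-long regression partly fits noise.
3. Tabulate period and rhythmicity for each group. Expect half or more of the unrescued flies to score arrhythmic over days three to nine. Their short period also adds drift to early peaks.
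4. Subtract the cry circular mean from each other group's circular mean at the same intensity, and wrap with ((difference + 12) mod 24) − 12. Bootstrap flies to see whether these gaps change with brightness and whether the transgene reduces them. Insert extra light levels if any jump nears twelve hours.
5. Run the series again, as two or three hours of variation between runs is possible.

A working transgene should keep flies near the controls throughout, including where their siblings diverge. Exact phases vary among stocks, so those siblings must show which intensities are informative. Even then, the sheet should claim behavioral rescue only. Claiming a restored clock would take measurements of PER cycling and nuclear versus cytoplasmic localization in the fifth small ventral lateral neuron and CRY-positive dorsal lateral neurons.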